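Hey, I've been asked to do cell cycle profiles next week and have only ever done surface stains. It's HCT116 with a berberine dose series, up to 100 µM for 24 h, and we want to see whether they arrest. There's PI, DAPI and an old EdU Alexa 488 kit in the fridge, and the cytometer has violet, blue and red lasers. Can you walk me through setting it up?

I'd use DAPI on ethanol-fixed cells. Berberine fluoresces green to yellow, so it can contaminate Alexa 488 and PI. DAPI on the violet laser, around 450/50, should be least affected, but check with unstained, top-dose cells.

- Seed about 200,000 cells per well in six-well plates and treat the next day. Keep them subconfluent, since crowding causes G1 accumulation.
- Try 0, 6.25, 12.5, 25, 50 and 100 µM with matched vehicle, in three independent experiments. Nocodazole (100 ng/mL, 16 hours) provides a G2/M control.
- Collect floating and trypsinised cells, count, wash and resuspend in 300 µL PBS. Add 700 µL cold ethanol dropwise while vortexing, then leave at least two hours at −20°C.
- Wash twice, spinning at 800 g because fixed cells pellet poorly. Stain equal numbers for 30 minutes in PBS with 1 µg/mL DAPI and 0.1% Triton X-100. You don't need RNase.
- Acquire slowly on a linear scale, with G1 a quarter of the way along. Exclude doublets using DAPI area versus width, collect 20,000 singlets, and fit the phases in FlowJo or similar.

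If peaks are broad, try PI (50 µg/mL) with RNase A (100 µg/mL), checking berberine background again. EdU (10 µM, final hour) better shows whether replication has stopped, but test that old kit first, with fresh ascorbate and a berberine-treated, no-EdU control. If berberine shifts that control, set each dose's EdU gate on no-EdU cells given the same dose, since a vehicle gate could count drug fluorescence as S phase.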